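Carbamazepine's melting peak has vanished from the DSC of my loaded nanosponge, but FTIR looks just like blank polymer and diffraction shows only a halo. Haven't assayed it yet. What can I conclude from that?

You can conclude only that there is no detectable crystalline carbamazepine. It may be amorphous or molecularly dispersed, as you hope, but a sample containing very little drug would give the same three results. FTIR that matches the blank makes low loading a real possibility, although polymer bands can easily hide a few percent of drug. None of this demonstrates inclusion in the cyclodextrin cavities.

Do the assay next. Extract about 10 mg in 10 mL of methanol with 30 minutes of sonication, centrifuge, dilute as needed, and measure by HPLC or UV at 285 nm. Repeat the extraction until no more drug comes out, wetting the polymer with a little water first if release is slow. Run blank polymer and a spiked blank alongside to check background and recovery.

Then make a gently blended physical mixture of crystalline drug and blank nanosponge at the measured loading, and run all three techniques with the same settings. If the mixture shows clear diffraction peaks and a melt while your product doesn't, you have good evidence that the drug is noncrystalline. If the mixture looks blank too, you are below the detection limits. Trust diffraction more than DSC here, because drug can dissolve into the polymer during heating. In FTIR, look near 3465 and 1677 cm⁻¹, bearing in mind that these bands broaden or shift in amorphous drug.

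If loading turns out to be low, assay any saved supernatant, sediment and washes to find where the drug went. Carbamazepine readily forms its poorly soluble dihydrate in water, so I'd reload from ethanol, which supplies far more dissolved drug, provided the polymer doesn't dissolve or turn sticky in it. Stir 5 mg/mL nanosponge in 10 mg/mL drug for 48 hours, then filter, dry and assay the solid, since uptake varies with drug and polymer. If it stays low, load by evaporation from ethanol, starting at about one part drug to ten parts polymer.

With a reasonable loading and a convincing control, you can report that the drug is "amorphous or molecularly dispersed within the nanosponge". Claiming inclusion would take further evidence, such as solid-state NMR. Keep the powder desiccated and repeat the diffraction after a month, since moisture encourages recrystallisation.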